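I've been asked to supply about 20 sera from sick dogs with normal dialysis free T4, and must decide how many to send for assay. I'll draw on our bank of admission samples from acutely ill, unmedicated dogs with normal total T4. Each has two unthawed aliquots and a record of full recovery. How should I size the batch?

Repeated thawing would be most people's concern, but these aliquots are untouched. I do pause over assuming that most will be normal, because a general rate can fail in a group selected on a related measurement. That happens when selection removes the dependable cases. With low total T4, only 41% of sick euthyroid dogs may have normal free T4, or as many as 97%. Reports conflict without explanation, so for those dogs I'd check our laboratory's rate.

My bank, though, holds dogs with normal total T4, the very ones whose free T4 is almost always normal. The ordinary assumption holds. I'll send 20 and the customary few spares, and read them against the usual reference interval.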